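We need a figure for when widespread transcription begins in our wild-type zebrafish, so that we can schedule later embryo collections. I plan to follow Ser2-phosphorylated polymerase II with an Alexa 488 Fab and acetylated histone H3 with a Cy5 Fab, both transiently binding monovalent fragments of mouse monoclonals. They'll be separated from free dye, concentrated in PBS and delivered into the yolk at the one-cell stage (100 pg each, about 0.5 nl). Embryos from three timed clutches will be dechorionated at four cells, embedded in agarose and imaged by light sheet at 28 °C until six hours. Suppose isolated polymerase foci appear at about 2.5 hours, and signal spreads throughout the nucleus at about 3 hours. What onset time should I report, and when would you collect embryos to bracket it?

The first thing I'd consider is whether the probes could shift the event you are timing. A 100 pg dose of a 50 kDa Fab is about 2 fmol, or roughly a billion molecules, so occupancy is a fair concern. However, these are spread through the embryo, are monovalent and cannot crosslink their targets, and bind only briefly, leaving natural partners repeated access. Half a nanolitre into the yolk is also a routine injection. To alter your schedule, the treatment would have to shift activation by about a cleavage cycle, roughly 15 minutes or more. Your times match normal zebrafish development, with broad activation around the tenth cycle, so a substantial delay is unlikely. Checking stages against uninjected siblings is enough to confirm this.

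The other risk is choosing the wrong signal as the onset. Isolated foci at 2.5 hours fit the early transcription of a few loci, especially the miR-430 cluster, while the later spread fits the major wave. Free Fab can also give diffuse nuclear fluorescence, but a rise in nuclear relative to cytoplasmic signal following distinct foci, at the expected stage, is much more readily explained by elongating polymerase.

I would report widespread transcription as beginning at about 3 hours post-fertilisation at 28 °C, around the 1,000-cell stage, with localised transcription detectable from about 2.5 hours. To bracket it, collect at 2.25 hours (128 cells), 2.5 hours (256 cells), 2.75 hours (512 cells), 3 hours, 3.3 hours (high stage) and 4 hours (sphere). If you can take only two samples, use 2.5 and 3.5 hours. For a baseline that precedes even the earliest miR-430 activity, add one at about 1.5 hours. Confirm each collection by morphology, because small temperature differences will shift the clock times.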